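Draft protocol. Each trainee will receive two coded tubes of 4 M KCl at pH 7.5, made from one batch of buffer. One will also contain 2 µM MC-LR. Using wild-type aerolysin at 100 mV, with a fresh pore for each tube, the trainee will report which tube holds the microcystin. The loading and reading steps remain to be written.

Comments. Salt differences might be expected to confuse the comparison, but the tubes share one buffer. More striking is the single high dose of a potentially sticky compound, since responses to these can fade with increasing amount. Plant flavonols can stop bacteria at moderate doses yet permit growth at higher ones, possibly by clumping.

Aerolysin holds microcystins long and captures them easily, so excess gives two-level blockades that often don't clear. Identifying or counting them requires about 50 nM MC-LR, or at most 25 nM MC-LY or MC-LW at 160 mV. Overload may well occur here, but trainees need only tell analyte from blank, and stepped or stuck blockades reveal the tube as well as tidy ones do.

1. Record a steady open-pore baseline in buffer.
2. Replace the cis solution with the undiluted sample and record.
3. Repeat with the other tube in a clean chamber.
4. Report the tube that produces blockades, brief or lasting, beyond the baseline's.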